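A worm biologist would naturally expect that releasing more fluorescent neuropeptide brightens the scavenger cells that collect it. Yet I read that stimulated neurons can dim while the scavengers stay unchanged, probably because other neurons keep secreting and the cargo is continually degraded.

Antibiotic testing has a sharper version. Near the inhibitory dose, individual bacteria can shift their Raman spectra in opposite directions, so their average suggests resistance. In the bacteria, and probably in the worms, pooling makes a real response look like none.

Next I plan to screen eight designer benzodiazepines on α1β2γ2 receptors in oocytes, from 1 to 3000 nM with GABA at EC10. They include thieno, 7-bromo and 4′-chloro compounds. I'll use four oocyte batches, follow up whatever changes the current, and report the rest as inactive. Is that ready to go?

My current pools actions at different sites, as the scavengers pool sources. Benzodiazepine-site potentiation and inhibition elsewhere would be my two bacterial populations, and I could report their stalemate as inactivity. Some nearly flat 4′-chloro compounds cut the current by roughly a third once that site is blocked, probably for this reason.

Inspecting cells individually won't help, because both actions would occur in every oocyte. I need to add full curves with 3 µM flumazenil for all flat compounds, pre-applying both drugs. After correcting for rundown, I'll divide by the GABA-plus-flumazenil current, and accept hidden inhibition if it grows with concentration and its plateau's confidence interval excludes 1.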